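A mouse lacking alpha-synuclein can keep more nerve fibres after spinal injury than a control, yet walk worse. Its surviving circuits probably receive too little dopamine drive. Walking is several steps removed from tissue survival, and a manipulation that disturbs one of those steps gives a false account of the tissue.

Consider a case from fly genetics.

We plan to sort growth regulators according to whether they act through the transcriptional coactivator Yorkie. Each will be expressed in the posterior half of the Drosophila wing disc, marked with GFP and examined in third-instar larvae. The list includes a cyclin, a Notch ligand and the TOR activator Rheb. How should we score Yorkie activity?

One entry alters cell physiology broadly, so it could change a distant readout while leaving its supposed driver alone. The convenient readouts are two Yorkie targets, DIAP1 protein and the microRNA bantam. They correspond to walking, and Yorkie to the spared fibres. Rheb lowers both without detectably reducing Yorkie activity, and would be misfiled as an inhibitor. Both oppose apoptosis, so a response promoting death may lower them together.

Score transcription with fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, confirming that Yorkie knockdown lowers each. Resolve conflicts by measuring enhancer occupancy with chromatin immunoprecipitation, allowing 150–200 discs per genotype. Do not substitute localization if TOR inhibitors join the list, because they make Yorkie more nuclear in the wing pouch while its binding and output fall.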